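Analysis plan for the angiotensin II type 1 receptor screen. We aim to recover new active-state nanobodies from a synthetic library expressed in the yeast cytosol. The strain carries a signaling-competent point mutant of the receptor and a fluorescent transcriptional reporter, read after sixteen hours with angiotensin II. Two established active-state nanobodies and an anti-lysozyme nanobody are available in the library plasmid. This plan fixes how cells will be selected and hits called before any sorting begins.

Direction of selection. We expect useful clones to be brighter. Although they occupy the G protein pocket, active-state nanobodies can increase this receptor's maximal output from about twofold to more than tenfold without increasing basal output. The likely reason is improved delivery to the surface. Below saturation, output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor. A dim gate could thus reject the best binders. Either term can dominate, and inhibition occurs with other receptors, so calibration will decide.

Calibration. We will titrate angiotensin II on both benchmarks and the anti-lysozyme control. At zero and maximal agonist separately, we will compute (benchmark − background) / (control − background).

Gating. If stimulated ratios exceed one, we will collect the bright tail with agonist. The cutoff will maximize benchmark enrichment over control and then be loosened to retain twofold enhancers. Ratios below one will switch collection to dim cells. If the benchmarks are uninformative, both tails will be banked separately.

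Counter-sort. Bright pools will be regrown without agonist, and only cells at control baseline will be kept, excluding constitutive activators.

Hit definition. An enhancer hit is a retransformed clone with reproducibly higher maximal output and unchanged basal output. The starting threshold is twofold, adjusted for control variability.

Mechanism. Surface receptor will be quantified with and without nanobody, using an extracellular luciferase fragment on the receptor and a complementary fragment anchored in the periplasm. Chaperoning predicts parallel surface and signaling gains, with no effect from the control.

Confirmation. Hits must leave an unrelated receptor unaffected and shift agonist affinity, since brightness demonstrates neither specificity nor conformational preference.

Limitations. Enhancement rests on a few related nanobodies and one mutant receptor. The chaperone explanation is correlative, and the gates are inferred from single clones without library testing. Direction and magnitude will be remeasured whenever a construct changes.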